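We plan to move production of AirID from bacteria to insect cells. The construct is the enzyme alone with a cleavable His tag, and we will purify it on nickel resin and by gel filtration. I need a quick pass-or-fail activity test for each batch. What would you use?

Watch for any test in which the performer must also supply something else. Capable performers that don't supply it score zero. Rats with spinal injuries may decline to grip a rotating rod, and recording that as inability understates their recovery.

Blotting the enzyme alone demands both catalysis and a surface that takes the label, so good batches could fail.

Active unfused AirID from bacteria or wheat germ shows no detectable self-biotinylation, unlike BioID, TurboID and some AirID–bait fusions. I suspect yours will match. Incubate each batch with biotin, ATP and an AviTag protein well separated from 35 kDa, and pass it if that protein is labelled above a no-enzyme control. The same blot should show whether the enzyme's own position stays blank.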